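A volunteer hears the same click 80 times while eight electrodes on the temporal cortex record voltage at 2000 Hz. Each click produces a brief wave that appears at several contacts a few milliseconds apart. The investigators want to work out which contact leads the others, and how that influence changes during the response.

Activity travels with delays, so each voltage vector depends on earlier ones: x(t) = Σ_r A_r(t)x(t−r) + e(t). Coupling changes during the response, so let the coefficients drift randomly. A General Linear Kalman Filter tracks them.

Covering 5 ms requires ten lags, hence 640 coefficients. Updating these from all clicks jointly gives fast but noisy adaptation. With customary adaptation constants of 0.02, false links can bury the driver despite excellent fit.

However, coupling repeats across clicks while noise varies. Therefore, filter each trial separately, with both constants at 0.02–0.05, and average the connectivity to suppress erratic links. The cost is later peaks.

Moving the lag terms left and Fourier transforming gives A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Contact j's share of the input to k is then |A_kj|² / Σ_m |A_km|², the squared partial directed coherence. Average this over trials and your band.

It also follows that joint fitting needs fewer lags through downsampling, or much slower adaptation. These settings have limited testing, so check that neighboring orders and constants preserve the leader.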